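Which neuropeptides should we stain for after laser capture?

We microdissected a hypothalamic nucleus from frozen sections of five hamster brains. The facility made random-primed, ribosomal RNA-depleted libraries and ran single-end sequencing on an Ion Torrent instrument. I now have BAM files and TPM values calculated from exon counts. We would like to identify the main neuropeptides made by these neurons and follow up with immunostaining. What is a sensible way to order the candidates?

Recount each precursor using only the sequence from its start codon to its stop codon. Exon counts include the 3′ UTR, which in a neuropeptide gene can be long and much more deeply covered than the small coding region. A gene can thus head your table while supplying little peptide-coding RNA. Changing the sequencer or capturing cells by laser does not remove that possibility.

Make sure the alignments are splice-aware and the coding boundaries fit them. Then use these formulas for each animal:

Depth = aligned bases in coding exons ÷ coding length.

Score = 1,000,000 × depth ÷ sum of depths for all coding genes.

Sort by mean score, and load the best candidates and the biggest fallers into IGV. A tall block over the UTR beside a nearly empty coding region is a reason to accept the lower rank. You want reads across the segment encoding the mature neuropeptide. Evenly covered genes should keep roughly their order.

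Support for this approach is limited, and RNA cannot reveal peptide processing or turnover, so compare with tissue peptidomics if available.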